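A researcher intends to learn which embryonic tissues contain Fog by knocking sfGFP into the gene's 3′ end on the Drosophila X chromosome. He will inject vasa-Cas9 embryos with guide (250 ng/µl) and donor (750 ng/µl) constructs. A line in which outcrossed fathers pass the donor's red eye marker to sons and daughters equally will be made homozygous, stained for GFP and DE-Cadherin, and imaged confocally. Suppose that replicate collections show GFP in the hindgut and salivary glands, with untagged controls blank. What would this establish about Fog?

The GFP pattern reports on Fog only if the tag sits in the fog gene, so the first question is whether this line could carry a stray insertion. Its inheritance answers that. A father gives his X to every daughter and to no sons, so a marker at fog should appear only in the daughters of an outcross. Equal transmission to both sexes places this marker on an autosome.

The donor has therefore integrated elsewhere, where nearby regulatory sequences or fusion to another gene could drive GFP in the hindgut and salivary glands. Blank untagged controls show that the signal depends on the introduced DNA, and replicate collections merely reproduce the same line's pattern. A separate, correct tag at fog is possible, but nothing here demonstrates one. He should select independent lines with father-to-daughter transmission, sequence both junctions using primers outside the homology arms, and compare their staining with fog in situ hybridisation.

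The result shows that this line expresses GFP in those tissues, but it establishes nothing about where Fog is.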